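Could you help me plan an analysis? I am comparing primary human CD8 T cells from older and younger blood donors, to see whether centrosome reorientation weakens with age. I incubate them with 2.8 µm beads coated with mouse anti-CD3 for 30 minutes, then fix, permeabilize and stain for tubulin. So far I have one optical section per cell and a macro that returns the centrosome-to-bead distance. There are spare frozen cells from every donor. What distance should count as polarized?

Find out which beads are outside the cells before choosing any cutoff. Primary T cells can engulf beads this size within minutes. An internal bead may lie near the centrosome without a surface synapse, so an age difference in uptake could pass for a difference in polarization. Single sections can miss this.

1. Repeat the stimulation with your spare cells. After fixing, but before permeabilizing, add fluorescent anti-mouse IgG. Enclosed beads will stay unlabeled.
2. Permeabilize, stain with rabbit anti-tubulin and phalloidin, and collect z-stacks.
3. Report the fraction engulfed or deeply wrapped for each donor. Experience varies between labs and the scoring bias is unmeasured, so you need your own count.
4. If uptake is rare, score only confirmed surface contacts. The 4 µm cutoff from the bead's center applies to 4.5 µm beads at 15 minutes. The same surface gap gives 1.4 + 1.75 = 3.15 µm for yours, as a starting point.
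5. If uptake is common, the remaining cells may be unrepresentative. Stimulate on flat coated glass instead, scoring centrosomes that are centered and at the surface.

For any Jurkat pilot, start on glass, since that line can engulf beads efficiently.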